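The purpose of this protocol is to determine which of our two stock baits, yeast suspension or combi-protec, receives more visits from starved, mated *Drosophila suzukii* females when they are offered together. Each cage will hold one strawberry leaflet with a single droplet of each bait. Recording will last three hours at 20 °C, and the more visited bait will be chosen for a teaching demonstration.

The usual approach is to count visits to two neighboring droplets, and its weakness appears when one of them is assumed to be an inert blank. In cages like these, starved females visit plain agar at least five times as often as water, so a bait's verdict can depend on which blank it faces. Such tests call for both blanks and a direct comparison between them. Here, both droplets are baits and the question is only which gets more visits. No blank enters the answer, so the ordinary paired test is sound.

1. Use females of one morph, matched for age and fasting time, so that differences in their condition add little noise.

2. Choose undamaged leaflets of similar size, and rinse and dry them. Sap or surface residues could otherwise offer a competing food.

3. Place 20 µl of each bait on the leaflet at a fixed spacing. Equal volumes keep the amount offered from favoring either one.

4. Put yeast on the left in half the cages and on the right in the others, assigned at random, to balance any effect of lighting or position.

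5. Release the same number of flies into each cage and record the entire session. Keep scoring the combi-protec spot after it dries, at about 60–90 minutes, because flies still eat the residue.

6. Define a visit before viewing the recordings, for example as a contact that ends when the fly steps off. One rule keeps scorers consistent.

7. Calculate yeast visits minus combi-protec visits for each cage, and find the mean difference and its confidence interval. The cage is the replicate because repeated visits within it are not independent.

Proceed without adding agar or water cages. Choose the bait that clearly receives more visits, or, if the interval includes zero, record that no clear difference was detected and use the more convenient one.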